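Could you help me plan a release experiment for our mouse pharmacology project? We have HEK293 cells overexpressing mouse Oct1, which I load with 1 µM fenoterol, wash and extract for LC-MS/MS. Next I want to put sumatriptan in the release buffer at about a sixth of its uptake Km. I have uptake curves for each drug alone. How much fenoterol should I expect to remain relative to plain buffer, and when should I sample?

Most people would calculate occupancy, S/(Km + S), get 14%, and predict slightly faster release through exchange. That can miss both direction and size. A second substrate can inhibit OCT1 efflux well below its uptake Km, roughly doubling retention within two minutes. It may accumulate and block export from inside, where uptake constants do not apply. Even unchanged fenoterol uptake would not exclude this.

Allow for about twice the control signal, but measure it. The evidence is narrow, the site is unproven, and your pair on mouse Oct1 could instead stimulate release or do nothing.

1. Load for 60 minutes, wash twice, and add buffer with or without sumatriptan.
2. Extract at zero, 20 and 40 seconds, then at 2, 5 and 10 minutes. Most of the gap can open early.
3. Divide treated by buffer retention at each time. With equal loading, ratios above one indicate slower release.
4. Repeat in empty-vector cells to check transporter dependence, and quantify sumatriptan in the extracts to see whether it accumulates.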